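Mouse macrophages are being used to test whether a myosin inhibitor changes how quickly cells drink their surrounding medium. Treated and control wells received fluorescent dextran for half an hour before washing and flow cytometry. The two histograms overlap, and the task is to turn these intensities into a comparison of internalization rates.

Cut the pulse to about one minute, because internalized fluid can leave within minutes. With entry rate J and efflux constant k, dF/dt = J − kF, giving F = (J/k)(1 − exp(−kt)). Early on, F approximates Jt, within about 10% while t < 0.2/k. Later it approaches J/k, so halving both rates leaves the histograms overlapping.

Before interpreting that overlap, preload untreated macrophages, wash, and chase with inhibitor or vehicle, sampling densely for five minutes. Estimate each k from the initial fractional loss per minute, and shorten the pulse further if needed.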